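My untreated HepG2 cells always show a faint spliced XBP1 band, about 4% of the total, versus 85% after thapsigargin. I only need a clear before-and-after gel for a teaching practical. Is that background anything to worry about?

No, that's normal. HepG2 cells secrete plenty of protein and have some basal IRE1 activity, and 4% versus 85% will make an excellent teaching gel. Keep your current treatment and PCR conditions.

A few things will help on the day:

- Make one batch of cDNA for each condition, test it and freeze aliquots, so every group starts with material that works.
- Use 2.5 to 3% agarose and allow about an hour, since the products differ by only 26 bp.
- Include a no-template control, and keep a good gel image as a backup.

Students may spot a third band above the unspliced product, which is usually a heteroduplex of spliced and unspliced strands. Your faint background band also gives you a good discussion question: why would a healthy liver cell need some XBP1 splicing?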